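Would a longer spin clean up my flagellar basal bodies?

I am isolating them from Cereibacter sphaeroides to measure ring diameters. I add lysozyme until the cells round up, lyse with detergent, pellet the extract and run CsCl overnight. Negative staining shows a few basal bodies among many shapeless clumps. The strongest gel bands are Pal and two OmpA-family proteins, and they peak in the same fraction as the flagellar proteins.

Best answer: A longer spin is unlikely to help, but moving the lysozyme step might. All three contaminants bind peptidoglycan. Cells can round up while much of their wall remains undigested, and the leftover pieces probably hold these proteins in clumps that travel with your basal bodies. Lysozyme should work better once that material is exposed and concentrated.

Start by lysing washed cells on ice in buffer with 1% dodecyl maltoside (DDM), MgCl₂, nuclease and protease inhibitors. Clear at 10,000 × g for 25 minutes, then spin the supernatant at 140,000 × g for 40 minutes.

Now for the important part. Take up that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Give it 15 minutes at 37 °C and repeat the fast spin. The freed proteins should stay in the supernatant, so load only the new pellet onto CsCl.

The wall explanation is inferred and support comes from one species. Process half your culture each way and compare gels and grids.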